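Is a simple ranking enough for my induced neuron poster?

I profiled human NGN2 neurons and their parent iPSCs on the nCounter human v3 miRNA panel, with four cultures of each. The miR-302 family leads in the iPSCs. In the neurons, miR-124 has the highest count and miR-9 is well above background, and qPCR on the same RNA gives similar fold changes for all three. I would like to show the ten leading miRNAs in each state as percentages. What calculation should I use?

Use the ordinary calculation. Percentages become badly misleading when an abundant miRNA goes undetected and drops out of the denominator, as can happen with miR-124 in neurons on the human v1 kit. The warning sign is a miRNA that the biology predicts but that is absent or near background in the raw table. In your data, the expected miRNAs appear in the right cells, and miR-124 both leads the neuronal counts and follows your qPCR. Your panel is tracking it, so keep its measured value.

Normalize the lanes to their positive controls and use the negative controls to apply a consistent background rule. For each culture, sum the retained endogenous miRNA counts, leaving out control and housekeeping probes. Divide each miRNA's count by that sum and multiply by 100. Then average across the four cultures in each state and plot the top ten with their spread, grouping the remainder as "other".

Label the axis "percentage of panel miRNA counts", because probes differ somewhat in response, and avoid making much of the order of close neighbors.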